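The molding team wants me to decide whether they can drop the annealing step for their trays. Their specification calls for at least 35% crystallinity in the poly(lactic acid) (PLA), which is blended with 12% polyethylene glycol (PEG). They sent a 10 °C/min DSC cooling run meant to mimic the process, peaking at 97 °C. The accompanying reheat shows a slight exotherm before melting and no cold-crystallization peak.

Before comparing anything with 35%, I must assign a crystal form to cooling independently of reheating. I'll provisionally take α for cooling and α′ for whatever grows afterward. PEG makes α possible under 100 °C, and that slight exotherm may reflect α′ accumulated invisibly in the reheat, so neither observation justifies calling the trays α′.

This choice could reverse my decision. The α′ divisor adds about 30% to the result, so a tray that is really 30% crystalline would appear to pass.

From the cooling data, I'll integrate specific heat in excess of the liquid line, working down from the melt, and correct for actual PLA content. I'll divide that running total by 45.7 + 0.74T − 0.0011T² J/g, the α enthalpy at T °C. Only if the maximum reaches 35% can annealing go. Crystals gained during the reheat earn no credit.

I also need to confirm that the specification uses this calibration, since others run higher. Because α is only inferred at this PEG level, I'll request diffraction on a tray before signing off.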